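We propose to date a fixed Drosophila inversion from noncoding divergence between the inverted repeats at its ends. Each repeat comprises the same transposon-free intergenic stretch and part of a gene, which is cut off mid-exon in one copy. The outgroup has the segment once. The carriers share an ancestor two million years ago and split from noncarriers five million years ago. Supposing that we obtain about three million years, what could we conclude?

This proposal times a rearrangement by its associated copies, which misleads if the copies existed beforehand. An inversion that separates an older tandem pair inherits the pair's divergence and looks too old, whatever the outgroup shows.

That history would be suggested by two complete genes, or by a date earlier than the species distribution allows. Here the repeat is an arbitrary piece of chromosome, with shared spacer and a severed gene, as expected from repair of staggered breaks. The supposed date also falls within the two-to-five-million-year window.

You could conclude that duplication and inversion arose together about three million years ago. Use T = K/(2r), with corrected noncoding divergence and r = 0.011 per site per million years, and report it with its uncertainty as the inversion's age.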